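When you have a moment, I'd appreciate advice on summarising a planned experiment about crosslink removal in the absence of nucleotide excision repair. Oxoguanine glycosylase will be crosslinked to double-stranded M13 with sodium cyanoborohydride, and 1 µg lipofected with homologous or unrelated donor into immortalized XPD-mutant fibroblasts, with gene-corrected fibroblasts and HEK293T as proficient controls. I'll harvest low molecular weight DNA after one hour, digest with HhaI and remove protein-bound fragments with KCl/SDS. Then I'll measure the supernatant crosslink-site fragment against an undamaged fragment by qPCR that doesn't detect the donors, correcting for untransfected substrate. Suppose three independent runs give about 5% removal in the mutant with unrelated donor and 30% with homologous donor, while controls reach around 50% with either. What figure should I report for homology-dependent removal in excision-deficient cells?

Your qPCR responds to crosslink-site fragments that no longer precipitate with protein. Uncrosslinked starting material, proteolysis to a small peptide or donor DNA could all supply that signal without complete repair. However, you correct for untransfected substrate, the assay doesn't detect the donors, and homology-independent release should occur equally with either donor. Without a homology-dependent process, both mutant samples should sit near 5%. An artefact would have to add 25 points only with homologous donor, and the matching values in your proficient controls argue against a general one.

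A single XPD line could also be peculiar, since XPD serves transcription as part of TFIIH and mutants can retain some repair. The rise from 5% to about 50% on gene correction shows that the relevant defect is severe, and residual excision should contribute with either donor. This limits generalisation to other excision mutants but leaves your estimate intact.

Report about 25 percentage points of homology-dependent removal at one hour in XPD-mutant fibroblasts, calculated as 30% minus 5%. Give both underlying values and the uncertainty from the three paired differences. The proficient cells' 50% belongs alongside as a comparison and needn't enter the calculation.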